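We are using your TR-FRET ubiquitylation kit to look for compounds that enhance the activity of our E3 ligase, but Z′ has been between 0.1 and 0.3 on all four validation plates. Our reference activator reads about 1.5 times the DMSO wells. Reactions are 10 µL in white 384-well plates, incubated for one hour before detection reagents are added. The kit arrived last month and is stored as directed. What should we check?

Most likely the DMSO reaction is close to its plateau by one hour, leaving little room for activation. At a 1.5-fold window, your Z′ implies CVs of about 5 to 6%. The same precision at 2.5-fold would give a Z′ near 0.6.

Check these in order:

1. Slow the basal reaction. On one plate, run five twofold E3 dilutions with and without activator, stopping at 10, 20, 40 and 60 minutes. Include no-ATP blanks. Choose conditions where DMSO gives 10 to 20% of the maximum signal, clearly above background.
2. Confirm that E3 is limiting. If doubling E1 or E2 raises the signal, increase it until it no longer does.
3. Test for detection saturation by serially diluting a finished reaction before adding detection reagents. If the signal holds or rises, use less product.
4. Look for edge effects or drift across your four plates. Seal and spin the plates, match DMSO, and stop reactions with EDTA in excess of magnesium, if compatible with your detection reagents. Analyze the acceptor/donor ratio.

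If the window stays at 1.5-fold, run an activator dose response, since that may be its ceiling. In that case, use wells with extra E3 as your high control and screen in duplicate, keeping the activator as a sensitivity check. Before revalidating, confirm Z′ above 0.5 on one plate.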